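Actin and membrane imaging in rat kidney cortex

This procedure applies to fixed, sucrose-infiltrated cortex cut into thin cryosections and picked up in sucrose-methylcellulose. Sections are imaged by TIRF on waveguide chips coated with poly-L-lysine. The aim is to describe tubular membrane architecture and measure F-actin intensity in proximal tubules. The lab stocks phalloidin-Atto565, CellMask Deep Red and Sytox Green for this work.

1. **Collect neighboring sections on two chips, and keep their liquids apart throughout.** This matters most. Applying phalloidin and CellMask to one section leaves dense spots of actin label on the waveguide, whereas phalloidin alone does not. The evanescent field extends only about 150 nm, so surface deposits shine brightly and can inflate measurements. Both Atto565 and Atto647N conjugates are affected.

2. **Wash three times for 10 minutes in PBS at 37 °C.** Leftover sucrose-methylcellulose masks binding sites. Adjust this step first if labeling varies. Some preparations work with 20 minutes at 0 °C.

3. **Stain chip A with phalloidin at about 1:100 and chip B with CellMask at 1:2,000.** Incubate in PBS for 15 minutes at room temperature, then remove free dye with two 5-minute washes.

4. **Counterstain both with Sytox Green at 1:500 for 10 minutes.** Wash twice and mount. Nuclear staining is compatible with phalloidin and supplies landmarks for matching tubules.

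5. **Illuminate chip B through the waveguide until off-tissue brightness plateaus, then record.** Membrane dyes, including DiI and DiO, bind the chip. Dye nearest the surface probably bleaches fastest, and the remaining tissue signal generally holds for over five minutes.

6. **Inspect chip A before measuring.** Clean bare waveguide and well-defined brush borders indicate that you are measuring tissue actin.

7. **Compare the chips at the level of tubules.** Different slices cannot establish fine colocalization.

If a project requires both signals in one section, exclude scattered dense spots and record them as probable artifacts. Blocking and reversed staining order are unproven fixes. The evidence is thin, and the mechanism and size of the bias are unknown. To check locally, image phalloidin with and without CellMask under the same settings. Spots that persist without CellMask need another explanation.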